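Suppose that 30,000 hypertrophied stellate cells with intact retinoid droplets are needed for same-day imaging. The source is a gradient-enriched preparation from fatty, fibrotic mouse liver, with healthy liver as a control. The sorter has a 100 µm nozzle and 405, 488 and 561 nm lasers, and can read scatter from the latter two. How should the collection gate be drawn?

The wanted structure will be recognised only indirectly, through scattered and emitted light. A stronger indirect signal need not mean a better specimen, because a spoiled one may give it too, and a purity check using the selection marker cannot tell them apart.

Here droplets scatter light, which invites collecting the most granular green events. Those mostly emerge opaque, probably damaged, with fluorescence throughout the cytoplasm. The tube would pass as pure while holding few cells worth imaging.

The gate therefore needs a side-scatter ceiling. After removing debris and doublets, plot linear side scatter, preferably from the 561 nm laser, against logarithmic green fluorescence excited at 488 nm. Set the green floor above both the healthy control and the dim population. Test-sort medium and high scatter bands, and score 100–200 cells from each by phase contrast and fluorescence. Place the ceiling where opaque cells begin to dominate, and collect the medium band. Expect only about half to have discrete droplets, so sort at least 60,000 events divided by your measured recovery, and image the visibly intact cells.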